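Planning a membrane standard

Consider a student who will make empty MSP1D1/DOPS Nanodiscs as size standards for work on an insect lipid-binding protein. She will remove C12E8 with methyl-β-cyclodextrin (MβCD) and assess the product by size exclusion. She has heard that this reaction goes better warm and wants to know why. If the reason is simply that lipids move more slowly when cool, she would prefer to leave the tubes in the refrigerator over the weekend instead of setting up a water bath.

The effect is better known than its cause. When MβCD removes C12E8, both DOPS and DOPC form fewer, less uniform empty discs at cooler temperatures. Freezing of the lipid chains does not explain this, since both lipids remain fluid. Warmth may speed lipid exchange, but that has not been demonstrated, so it provides no basis for calculating a cold incubation long enough to compensate.

The choice therefore rests on how the reaction behaves. With DOPC, yield reaches a plateau in roughly 10 minutes at 30 °C, and lengthy incubation at 20 °C does no better. Assembly at 40 °C looks slightly more effective, and 30 °C is chosen as a precaution against denaturation.

The student should use the water bath. She combines 33 DOPS per MSP1D1 and calculates total C12E8 in mM as 18.6 × percent (w/v). After prewarming for 5 minutes at 30 °C, she adds equimolar MβCD from a 100 mM stock and mixes immediately. She then holds the reaction at 30 °C for 10 minutes at 100 µl, or 15 minutes at 1 ml, before spinning it and running size exclusion at 4 °C.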